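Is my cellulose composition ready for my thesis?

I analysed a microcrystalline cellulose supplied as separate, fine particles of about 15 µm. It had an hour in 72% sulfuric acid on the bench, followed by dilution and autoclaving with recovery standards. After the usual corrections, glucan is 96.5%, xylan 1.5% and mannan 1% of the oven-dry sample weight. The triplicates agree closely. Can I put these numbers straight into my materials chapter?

A rushed analysis can overstate hemicellulose by scaling sugars to 100% while some glucan sits undissolved. That risk arises with certain coarse, agglomerated grades, for which ball-milling and four hours of room-temperature swelling are worth trying.

Your powder is fine and unagglomerated, and its polymers total 96.5 + 1.5 + 1 = 99% of the actual dry weight. The hour was therefore enough, and you can use the numbers as they stand. Include the replicate spread, hydrolysis conditions and total recovery, and keep the same preparation for this powder.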